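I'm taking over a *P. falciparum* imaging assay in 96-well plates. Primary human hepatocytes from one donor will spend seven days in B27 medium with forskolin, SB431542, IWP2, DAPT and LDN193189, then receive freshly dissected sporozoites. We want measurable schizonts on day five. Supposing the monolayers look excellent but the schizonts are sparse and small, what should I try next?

This medium earned its place by what it does for the host, while I'm measuring the guest. Nothing obliges those outcomes to agree, and compounds given together needn't behave as they do apart. Handsome monolayers could therefore send me off blaming the sporozoites when the medium is at fault.

In fact, the five-compound cocktail is no better for schizonts than B27 medium alone, and probably worse, even though IWP2, SB431542 and DAPT each help. Nobody knows why, so I can't reason out which ingredient to drop.

I'll rebuild from serum-free Williams' E plus B27, trying 0.5 µM IWP2 for size, 10 µM SB431542 for counts and 5 µM DAPT for both, in separate wells beside the base. I'll dose daily from the day after plating, resume after the three-hour inoculation, and choose by day-five counts and area.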